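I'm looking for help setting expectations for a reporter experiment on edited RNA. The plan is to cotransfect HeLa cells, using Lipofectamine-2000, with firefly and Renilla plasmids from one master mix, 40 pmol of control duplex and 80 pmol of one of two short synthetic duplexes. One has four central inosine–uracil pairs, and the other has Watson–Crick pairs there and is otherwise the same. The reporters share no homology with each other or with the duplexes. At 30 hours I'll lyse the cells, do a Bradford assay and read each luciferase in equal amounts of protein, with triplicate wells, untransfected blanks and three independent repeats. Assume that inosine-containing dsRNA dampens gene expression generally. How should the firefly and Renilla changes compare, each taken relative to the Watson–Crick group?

Both plasmids come from one master mix and enter largely the same cells, and neither matches the duplexes, so general dampening should reach both reporters. Loading equal protein could hide the effect if total protein fell just as much, but much of that protein predates transfection or comes from untransfected cells, whereas all the luciferase is newly made. The enzymes differ in turnover, so their responses need not match exactly.

Firefly and Renilla should therefore both fall by roughly the same proportion relative to the Watson–Crick group. Report each separately per unit protein, as you plan, because their ratio should barely change.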